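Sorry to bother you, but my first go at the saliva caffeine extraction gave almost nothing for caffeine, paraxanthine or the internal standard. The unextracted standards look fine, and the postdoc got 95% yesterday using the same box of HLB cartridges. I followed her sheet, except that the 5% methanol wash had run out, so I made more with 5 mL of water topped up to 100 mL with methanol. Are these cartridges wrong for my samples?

The cartridges are fine. Your wash was mixed the wrong way round: 5 mL of water topped up with methanol gives about 95% methanol. That is strong enough to elute caffeine, paraxanthine and the internal standard, so all three left with the wash. It's an easy slip to make.

For the next attempt:

- Make the wash with 5 mL of methanol topped up to 100 mL with water.
- Discard or relabel the old bottle, and tell anyone who may have used it.
- Run a blank and a spiked sample before using more study saliva, following the sheet as written. Recovery should be close to the postdoc's.
- Keep the load and wash in labelled tubes until you've seen the results. If recovery is still low, analysing them will show where the compounds went.

If you happened to collect each wash separately, you can probably rescue those samples by evaporating the washes and reconstituting as usual. If they went into shared waste, you'll need fresh aliquots.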